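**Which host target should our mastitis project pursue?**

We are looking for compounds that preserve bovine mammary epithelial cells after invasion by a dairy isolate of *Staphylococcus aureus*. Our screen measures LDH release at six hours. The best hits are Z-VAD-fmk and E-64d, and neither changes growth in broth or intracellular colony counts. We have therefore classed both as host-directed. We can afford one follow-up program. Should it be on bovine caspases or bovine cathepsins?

**Accepted answer**

Hold off on both, because your hits share a possible target in the bacterium. Staphopain A is a secreted *S. aureus* cysteine protease that promotes apoptosis-like killing of epithelial cells from within. E-64 inhibits it strongly, which makes the cell-permeable relative E-64d suspect, and Z-VAD-fmk inhibits it more weakly. Where this enzyme drives death, expect most six-hour LDH release to depend on it. Partial inhibition could be enough to make a hit.

Your counterscreen would miss that. The bacteria enter cells, leave phagosomes and start multiplying perfectly well without the protease.

I would spend the money in this order:

1. Confirm that your isolate secretes staphopain A, since its role in your bovine system needs checking.
2. Run dose-response curves for both hits on purified enzyme with a fluorogenic substrate, covering the screening concentration. For E-64d, use its active form, E-64c. Include solvent, enzyme-free and E-64 controls.
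3. Retest the hits against vehicle in wild-type, protease-null and complemented infections. Spiking the medium with enzyme won't do, as the bacteria must be cytosolic.
4. Remove the corresponding uninfected background from each value and score protection as 1 − (compound LDH / vehicle LDH). Add later readings, to ten hours or beyond, until the slower null strain lyses enough cells to score.
5. Treat protection against the null strain as evidence of some other target. A hit that stops working could have been blocking staphopain A or a host protease downstream of it.
6. Knock out the candidate host enzymes before committing. For caspases, also image whether activity appears ahead of membrane failure, because late activity can simply accompany death.

Steps 3 to 6 are my reasoning rather than a proven workflow. How far test-tube inhibition explains rescue in cells is unknown, and host enzymes may still matter. For now, relabel both hits "reduces lysis, host or bacterial target unresolved."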